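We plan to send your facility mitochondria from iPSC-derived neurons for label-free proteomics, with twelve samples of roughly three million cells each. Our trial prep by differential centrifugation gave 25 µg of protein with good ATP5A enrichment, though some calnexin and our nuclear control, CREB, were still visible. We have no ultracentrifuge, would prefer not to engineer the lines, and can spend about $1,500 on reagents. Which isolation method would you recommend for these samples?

I'd use anti-TOM22 magnetic beads, such as Miltenyi's human mitochondria isolation kit. They work on unmodified cells and usually carry over less ER than differential centrifugation. One kit should cover twelve samples and a pilot within budget, especially if you borrow the magnet.

Pilot it on three million cells, since yield will probably fall. Homogenize fresh neurons on ice with protease inhibitors until about 80% are broken, and clear nuclei at 700 g for five minutes. Incubate with beads for an hour at 4 °C, then wash and elute as directed. Pellet at 13,000 g, rinse twice in protein-free isotonic buffer and snap freeze. Around 5 to 10 µg is generally ample for SP3 digestion, but confirm the submission amount first.

Judge purity with histone H3 or lamin B1, starting with your trial prep. CREB can also reside in mitochondria, so its band alone doesn't establish nuclear contamination. Expect some calnexin to remain through ER contact sites.

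If recovery is poor or variable, your current prep with a second 700 g spin and an extra wash is a sound fallback, particularly for quantifying known MitoCarta proteins. Percoll gradients lose too much at this scale.

Balance experimental groups across prep days, and save 5% of each homogenate to distinguish changes in mitochondrial abundance from changes in composition.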